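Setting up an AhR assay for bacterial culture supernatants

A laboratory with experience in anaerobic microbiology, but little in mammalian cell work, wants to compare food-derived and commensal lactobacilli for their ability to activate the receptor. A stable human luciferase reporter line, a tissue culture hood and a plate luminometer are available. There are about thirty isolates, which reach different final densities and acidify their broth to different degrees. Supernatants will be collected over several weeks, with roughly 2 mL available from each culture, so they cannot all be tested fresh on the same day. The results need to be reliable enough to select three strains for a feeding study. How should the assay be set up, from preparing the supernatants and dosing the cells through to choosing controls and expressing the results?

Bank neutralised, sterile supernatants at −80°C, then test them together against uninoculated broth processed identically. Grow three independent cultures per isolate to stationary phase in one batch of medium, recording final OD600 and pH. MRS can activate AhR and stress cells, so pilot it alone first and switch to a semi-defined medium if necessary. Adding about 1 mM tryptophan favours indole production.

Centrifuge each culture, adjust the supernatant to pH 7.2 to 7.4 with NaOH, equalise volumes and pass it through a small 0.2 µm filter. Freeze 200 µL single-use aliquots protected from light, which generates agonists from tryptophan.

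Seed about 20,000 to 30,000 mycoplasma-free cells per well in white 96-well tissue culture plates, filling the edge wells with PBS. The next day, rinse gently and dose in warm PBS, since even dark-stored DMEM can activate AhR strongly and FBS suppresses this unpredictably. Add supernatant to 2.5, 5 and 10% of a final 100 µL, in triplicate, topping up with blank broth so all wells receive the same amount. Check attachment and read at four hours. Lines differ, so first pilot PBS, pure adult human serum and day-old medium, looking for a good FICZ response and a steady baseline that the antagonist CH-223191 barely lowers. Use the serum if the line needs a long exposure, as PBS lacks nutrients, and to check the leaders at 24 hours too.

Each plate needs cells in dosing fluid alone, broth controls, cell-free blanks, a FICZ curve with matched broth (about 0.01 to 100 nM, with matched DMSO at 0.1% or less) and a pooled supernatant to track drift. Include neutralised, lactate-matched broth, and measure ATP viability in parallel, excluding doses below 80%. Practise with controls until replicate variation is under about 15%, then spread each strain's cultures across plates and days.

Report fold induction over broth and percentage of the plate's maximal FICZ response, treating cultures as the replicates. Rank at a common, non-saturating dose, showing OD alongside, because simply dividing by density flatters poor growers.

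Regrow the best six and confirm with 10 µM CH-223191 blockade and CYP1A1 qPCR, in both PBS and human serum because rankings can reverse between fluids. Choose three that are consistent and tolerate acid and bile. If the feeding study is in mice, check them in mouse cells first, as ligand preferences differ between species.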